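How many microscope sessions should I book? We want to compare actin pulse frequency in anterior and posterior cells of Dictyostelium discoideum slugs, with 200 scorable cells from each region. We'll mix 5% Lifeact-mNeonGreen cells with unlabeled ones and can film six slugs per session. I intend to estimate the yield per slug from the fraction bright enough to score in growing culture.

Your estimate carries a detection rate from one biological state over to another. That works only if the label persists, and differentiation can change a protein's lifetime considerably. Should yours dim between culture and slug, you will book too few sessions and miss weak pulses in the cells you do find. With only 5% labeled, a nearly empty field will look normal, and more replicates will not remove the bias.

Your fusion ends in mNeonGreen. With that C-terminus exposed, it can perform well in growing cells yet lose much of its brightness in slugs, probably because it is broken down. This is not seen consistently across laboratories, so book a pilot first.

Build mNeonGreen-linker-Lifeact, which tends to keep its signal better, and compare it with your current construct. Include unfused Achilles as a benchmark that stays bright, matching vector, promoter and settings. Image growing cells and about ten fully labeled slugs per construct, front and rear, and calculate the background-subtracted slug-to-growth ratio of median intensities. Dilute the better Lifeact line to 5% and count scorable cells per slug in the poorer region. Divide 200 by six times that count and round up for your minimum number of sessions.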